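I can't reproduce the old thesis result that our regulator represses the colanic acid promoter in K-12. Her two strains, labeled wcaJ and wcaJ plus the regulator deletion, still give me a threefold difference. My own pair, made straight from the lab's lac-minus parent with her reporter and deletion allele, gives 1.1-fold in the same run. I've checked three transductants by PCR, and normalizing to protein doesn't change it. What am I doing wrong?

Probably nothing. Her strains are both wcaJ mutants and yours have intact wcaJ, so you haven't yet made the same comparison. A deletion shared by both strains doesn't cancel out if it changes the regulator's effect. Getting threefold from her pair shows that your assay works.

1. Most likely, the effect depends on the wcaJ background. WcaJ starts colanic acid synthesis, so your strains can make the polymer and hers cannot, which could change envelope signaling through Rcs and hence promoter activity, though that mechanism is a guess. Move her wcaJ allele into both of your strains. If the reporter sits in the native cluster, check linkage and whether that allele could affect it directly.
2. One or both of her strains may carry another mutation. Changes in lon, the Rcs system or LPS synthesis can strongly raise this promoter's activity. Complement her double mutant with a low-copy regulator gene, alongside an empty vector. If expression stays high, suspect a second mutation or polarity.
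3. Her strains may differ in reporter copy number or sequence. Sequence the promoter in each and compare copy number by qPCR, replacing the reporter if they differ.

Look first at the absolute activities you already have. If both your strains match her high one, something may be overriding repression in yours. If both match her low one, either derepression needs the wcaJ mutation or her double mutant is the oddity. Mucoidy in your control would suggest that Rcs is already active.

Then assay the parent, both single mutants and the rebuilt double beside her pair, using three isolates each at the same temperature and growth phase. If threefold returns, her result holds but is conditional on wcaJ, and restoring wcaJ to her pair should erase it. Report both backgrounds, and base conclusions about normal cells on your intact pair, which shows little or no repression under these conditions. If threefold doesn't return, sequence her two strains and your parent before building anything else.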